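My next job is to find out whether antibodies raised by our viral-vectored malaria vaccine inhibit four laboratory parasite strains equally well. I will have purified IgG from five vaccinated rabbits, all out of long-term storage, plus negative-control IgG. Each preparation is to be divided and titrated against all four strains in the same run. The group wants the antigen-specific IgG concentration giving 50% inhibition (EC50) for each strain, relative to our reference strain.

Every strain will meet the very same antibody preparations. That settles the design, because the comparison is between parasites, within each rabbit's IgG.

I would need new immunizations if I were ranking a new vaccine against these stored samples. Rabbit cohorts can differ two- to threefold in potency per microgram after the same vectored malaria vaccine, an unexplained effect with little evidence behind it. Vaccines therefore have to be compared in animals immunized together. But here no second cohort enters the calculation. Whether these rabbits made unusually strong or weak antibody, all four strains receive it alike.

So my steps are the ordinary ones.

1. I'll measure total IgG in each preparation, and specific IgG by ELISA against one tag-free antigen, using affinity-purified specific IgG to convert to mass.
2. I'll make one dilution series per rabbit and divide it among the strains, balancing strains across plates. Each strain also gets negative-control IgG and wells without antibody.
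3. I'll calculate inhibition relative to each strain's own uninhibited growth.
4. I'll multiply the total IgG concentrations by that rabbit's specific-to-total ratio, then interpolate an EC50 for every rabbit and strain. A curve that stops short of 50% gets a lower bound.
5. Within each rabbit, I'll subtract the reference strain's log EC50 from that of each other strain. Averaging those differences across rabbits and back-transforming gives the ratios, which I'll report with confidence intervals.

The specific-to-total factor even cancels from each rabbit's ratio, since it is identical for all strains. I won't call two strains equally sensitive merely because their difference is nonsignificant, and I'll describe the findings as applying to these antibodies.

There is no reason to immunize more rabbits. I'll book the run and use the stored IgG.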